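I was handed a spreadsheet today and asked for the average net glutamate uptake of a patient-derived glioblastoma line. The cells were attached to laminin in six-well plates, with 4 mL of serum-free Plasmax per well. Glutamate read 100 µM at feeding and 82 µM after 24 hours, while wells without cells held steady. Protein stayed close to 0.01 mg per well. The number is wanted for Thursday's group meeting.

Dividing by 24 would understate uptake if the glutamate had run out early. Established monolayers can empty this medium in about 3 hours and sit near zero for 21, leaving an endpoint that only measures supply. That varies between labs, so I should check my own endpoint.

Mine still contains 82 µM, so these cells had glutamate all day and the ordinary calculation holds. I multiply the 18 µM fall by 4 mL, then divide by 24 hours and 0.01 mg. I will report 300 nmol per hour per mg.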